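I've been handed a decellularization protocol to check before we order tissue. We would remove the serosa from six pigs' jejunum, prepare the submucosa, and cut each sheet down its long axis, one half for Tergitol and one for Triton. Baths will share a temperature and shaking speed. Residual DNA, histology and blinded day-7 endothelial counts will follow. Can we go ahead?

The processing is matched, but the two groups occupy different territory. When the territory sampled changes, the answer leans toward whatever is typical of the new patch. I'm reminded of plankton surveys whose sampled waters show no warming while the wider region warms, perhaps because shipping routes wander across temperature gradients.

Our cut could likewise steer each detergent onto different ground, since this tissue has a smooth region running beside a wrinkled one. Day-7 viability is roughly 35 to 50 points higher on smooth tissue, more than the gap between these detergents. We could end up choosing whichever got the smooth half.

So the cutting step must change. Opposite strips can't be assumed equivalent, and neither DNA nor histology would warn me. I'll photograph both regions, separate them at their boundary and record thickness to support the labels. Each region will then be divided randomly between detergents. I'll compare within region and pig, combining regions only if their detergent differences agree.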